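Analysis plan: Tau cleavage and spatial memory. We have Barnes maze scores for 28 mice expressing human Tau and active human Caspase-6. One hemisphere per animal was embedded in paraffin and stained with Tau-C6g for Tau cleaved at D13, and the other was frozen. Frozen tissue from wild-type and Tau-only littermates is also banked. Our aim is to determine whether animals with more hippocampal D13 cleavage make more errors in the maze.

The usual analysis would regress errors on stained area, but that area does not establish cleavage. Tau-C6g also labels paraffin sections of wild-type brain, which lacks its epitope, so any correlation could concern an unidentified molecule.

We will instead assess cleavage by denaturing western blot.

1. We will prepare a standard from 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours. We will similarly digest 100 µg of heat-soluble protein from Tau-only brain.
2. These digests and their undigested counterparts will run beside 20 µg of each lysate, including both littermate groups.
3. We will probe with Tau-C6g and a light-chain-specific secondary, confirming digestion on parallel blots by loss of Tau12 signal while total Tau persists.
4. A positive call will require a Tau-sized band absent from wild-type brain and undigested recombinant Tau.

Animals without bands will be coded as undetermined, never zero, because the antibody can miss cleaved brain Tau. Detection in vivo is unproven. If no bands qualify, we will report that the association with memory could not be tested.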